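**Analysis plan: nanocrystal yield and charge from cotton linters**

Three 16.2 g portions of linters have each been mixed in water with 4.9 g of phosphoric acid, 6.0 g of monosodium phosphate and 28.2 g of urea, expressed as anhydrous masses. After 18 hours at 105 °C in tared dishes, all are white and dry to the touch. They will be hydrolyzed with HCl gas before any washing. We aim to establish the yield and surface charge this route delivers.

A result obtained by hydrolyzing today would wrongly suggest that the route ruins cotton. Incompletely cured material blackens in room-temperature HCl almost instantly and beyond recovery, apparently because of urea residues that appearance does not reveal.

Readiness will therefore be judged by mass. We will continue ventilated heating for about 72 hours in total, weighing morning and evening and dividing each net mass by 55.3 g. A dish qualifies once its curve has passed the linear stage and the subsequent loss of labile products, flattening just above 1 − 28.2/55.3 = 0.49. Heating will then stop, and slight surface browning will be accepted.

Because no residue threshold is established, each batch will be blended, brought to about 6% moisture and sampled for a small HCl exposure. Blackening will send the remainder back to the oven.

Qualifying batches will receive 1.1 bar HCl for four hours. After flushing, we will neutralize to pH 6.5, displace ammonium with 1 M HCl, wash to below 50 µS/cm and microfluidize. We will report dry yield and titrated charge, checked against elemental phosphorus.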